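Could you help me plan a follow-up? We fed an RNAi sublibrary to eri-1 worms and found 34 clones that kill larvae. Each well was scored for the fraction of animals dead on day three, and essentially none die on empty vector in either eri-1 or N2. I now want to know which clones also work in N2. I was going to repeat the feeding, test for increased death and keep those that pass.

Your plan is sound. Hits from an RNAi-enhanced strain can reverse in wild type when the readout can both rise and fall, as dye intensity can. Your controls have essentially no deaths, so mortality can only go up, and a failed transfer will simply look like survival.

Feed stage-matched N2 on replicate plates, with eri-1 alongside to confirm that each clone still works. Test for excess death over each strain's empty vector. Expect many weaker or lost phenotypes, and remember that survival in N2 may just mean insufficient knockdown.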